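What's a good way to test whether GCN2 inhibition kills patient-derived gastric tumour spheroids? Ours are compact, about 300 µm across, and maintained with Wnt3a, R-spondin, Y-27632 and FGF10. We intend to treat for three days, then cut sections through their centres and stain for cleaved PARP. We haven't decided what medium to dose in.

Best answer: Most people would worry about stain reaching the middle of a spheroid, but your sections expose it directly.

Look instead at the conflict between what the culture is optimised for and what the assay asks. Maintenance recipes accumulate ingredients that help cells survive stress. If you then disable one of the cell's own defences, that outside help may conceal how much the defence mattered.

For you, GCN2 is the defence and Y-27632 is the outside help, so the likely error is concluding that these tumours can do without GCN2. In colon cancer spheres, Y-27632 can prevent the core death that otherwise follows three days of inhibition. Even there the evidence is slim and labs' findings vary, so interference in gastric cultures is something to test.

Allow about three days for formation, wash out the Y-27632, and prepare your normal rich medium with and without it. Give vehicle and inhibitor in both. No washout time is established, so record yours. Check that the two vehicle groups have similar viability, size and compaction, then score core and rim at 72 hours. Drug-induced apoptosis confined to the medium lacking Y-27632 would show masking.

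Start without starvation, since compact cores can already be short of nutrients, and keep any glutamine restriction exploratory, as inhibition may kill or protect there. Include responsive TP53 wild-type colon spheroids, and genotype your own, because the colon response appears to need functional TP53. If both media give negatives, confirm that the drug blocks starvation-induced ATF4.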